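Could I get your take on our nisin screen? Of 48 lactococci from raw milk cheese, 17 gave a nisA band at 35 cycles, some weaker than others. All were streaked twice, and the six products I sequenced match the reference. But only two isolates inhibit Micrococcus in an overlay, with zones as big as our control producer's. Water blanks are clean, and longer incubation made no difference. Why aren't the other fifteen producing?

Some of the fifteen may not carry nisA at all, especially those with weaker bands. Others may have an incomplete or inactive cluster, which is well known in wild lactococci. I'd check these causes, in order:

1. The bands come from trace DNA. At 35 cycles, a little template from the cheese community, rare carrier cells or extraction carryover can give the correct sequence while water blanks stay clean, and restreaking may not remove it. Repeat from fresh single colonies at 25 to 28 cycles, taking a known negative strain through the extraction. True carriers should be about as bright as your control. Confirm by qPCR for nisA, normalised to a single-copy gene such as tuf. Carriers should be near your control producer, and you can drop those around a thousandfold lower or more (ten or more cycles late). For intermediate values, test several colonies.
2. The cluster is defective or silent. Production also needs modification, export, leader cleavage and regulation, and your sequences say nothing about those. Test for nisB, nisC, nisT, nisP and nisRK by PCR alongside your two producers. Missing or oversized products suggest deletions or insertions, although normal bands won't exclude point mutations.
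3. Production is too low under your conditions. This is less likely given Micrococcus's sensitivity, but try overnight cultures in milk and M17 with 0.5% glucose at 30°C. Adjust to pH 2 to 3 and boil for five minutes to release bound nisin, then spin and test 50 µL in agar wells against identically treated medium.

Do the repeat PCR first, since it could shorten your list in an afternoon. Alongside it, check growth with about 100 IU/mL nisin against your producer and a sensitive strain. Sensitivity suggests an absent or silent cluster, though tolerance is ambiguous because nonproducers can carry the resistance gene nsr.

For confirmed carriers, try inducing growing cultures with 1 to 5 ng/mL nisin, including uninoculated medium with the same dose as an assay control. Restored activity means the machinery works but autoinduction wasn't starting.

If any remain unexplained and the mechanism matters, or you lack qPCR, sequence two or three genomes to see whether the cluster is present and intact. If you simply want producers, proceed with your two and report only confirmed carriers as nisA positive without detectable activity.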